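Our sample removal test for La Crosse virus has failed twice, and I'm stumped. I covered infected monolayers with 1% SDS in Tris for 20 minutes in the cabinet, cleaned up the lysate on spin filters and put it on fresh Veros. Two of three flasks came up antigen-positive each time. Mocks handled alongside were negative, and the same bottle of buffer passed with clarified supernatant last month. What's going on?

My best bet is that live virus really is surviving. Unheated 1% SDS can knock down free virus yet leave infected cells infectious, harsh as it is. The reason isn't certain, but SDS releases DNA from a monolayer, making a gel that may shelter clumps of cells, and there is much more cellular material to consume the detergent. Clarified supernatant has neither problem, so last month's pass doesn't carry over. Keep these lysates in containment, and tell your biosafety officer now if any have already left.

I'd drain the medium fully, wash with PBS, and use 2% SDS at about 0.5 ml per 10 cm². Scrape, transfer everything to a screw-cap tube, and heat for 10 minutes at a measured 95°C. If it's still stringy, put it through a shredder column in a sealed rotor and reheat in a clean tube. Avoid needles.

If your assay rules out heat, test 0.5% NP-40 substitute for 30 minutes at room temperature. Though milder, it can inactivate hantavirus-infected cells where SDS fails. That may not hold for La Crosse, so validate it on your own monolayers, and don't assume Triton is equivalent.

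The next possibility is virus that never met the buffer, on the vessel wall or tube rim, being picked up during collection. Wetting the whole surface and changing tubes before heating addresses that. Your negative mocks argue against general cross-contamination, but wouldn't reveal this.

The other candidate is leftover antigen. Infected cells contain far more nucleoprotein than supernatant does, and spin filters can retain it. To tell, passage medium from the positive flasks onto fresh Veros and plaque it, or compare RNA just after washing with days 3 and 5. Plaques, rising RNA or spreading foci of cytoplasmic staining mean survival, whereas carryover stains as debris and fades on passage. If it is carryover, wash after adsorption and score the later passages.

For the next validation, run the old and revised methods side by side on your most heavily infected monolayers, with three independent preparations and two or three blind passages. Include a low-dose virus spike into cleaned-up mock lysate to show that residual SDS isn't hiding positives, and check virus recovery through the filters. If the revised method still fails, reduce the cells per volume, or validate TRIzol if your downstream assay allows it.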